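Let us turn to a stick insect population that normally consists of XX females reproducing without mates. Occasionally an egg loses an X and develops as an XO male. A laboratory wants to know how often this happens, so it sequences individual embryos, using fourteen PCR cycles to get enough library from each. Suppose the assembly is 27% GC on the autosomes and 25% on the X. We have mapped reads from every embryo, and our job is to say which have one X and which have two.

You might call anything near 1 a female and anything near 0.5 a male, splitting the X:autosome depth ratios at 0.75. That rule could label every embryo male. Amplification can lose very AT-rich fragments, so the AT-richer chromosome looks scarcer than it is. In the nematode *Strongyloides ratti*, XX animals can read around 0.68, a shortfall attributed to a GC gap of only about two points. Neither extra sequencing nor keeping only unique reads repairs this.

So begin by comparing base composition. Our two-point gap is enough to worry about.

Next comes the step that decides the answer. Take DNA from known females and make replicate libraries, diluting it to the embryos' input and matching polymerase, cycle number, platform and mapping filters. Call their ratio b. Divide each embryo's ratio, R, by b. Expect about 1 for XX and 0.5 for XO. For a pool with equal DNA contributions, the male fraction would be 2(1 − R/b).

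What if you have no controls? Cut the uniquely mappable genome into fragment-sized windows and average autosomal depth within narrow GC bins. Assign each X window its bin's average, discarding those with little autosomal support. The mean of these predictions divided by mean autosomal depth estimates b. Recalculate R over the same windows. If only summary depths survive, borrow a baseline from the same species and a similar protocol, and call the result provisional.

Finally, see whether corrected ratios agree across GC bins and X scaffolds, and use replicates to judge uncertainty. Values far above 1 or below 0.5 suggest failed calibration.

Laboratories do not all see this effect, and the worm's number cannot be transferred to insects. Assembly or mapping faults may also contribute, so GC modelling may not restore equal coverage. Test it on your own females whenever you can.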